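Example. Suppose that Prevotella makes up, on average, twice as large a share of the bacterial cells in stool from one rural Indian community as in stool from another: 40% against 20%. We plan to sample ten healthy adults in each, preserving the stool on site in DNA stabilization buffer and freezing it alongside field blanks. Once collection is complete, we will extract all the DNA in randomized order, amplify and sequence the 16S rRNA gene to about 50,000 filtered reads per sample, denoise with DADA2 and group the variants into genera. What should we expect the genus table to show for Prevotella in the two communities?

The table records shares of 16S reads, which differ from shares of cells because bacteria vary in gene copy number, ease of lysis and amplification efficiency. Prevotella is Gram-negative and lyses readily, so it may be somewhat overrepresented. Could that hide the contrast? The bias would have to differ greatly between communities, which is unlikely with shared preservation and randomized extraction. Even if Prevotella were recovered twice as efficiently as everything else, shares of 40% and 20% would read as about 57% and 33%, leaving a large gap in the same direction.

At 50,000 reads, counting error for so abundant a genus is a fraction of a percentage point. Most of the scatter will come from differences between people, so individuals may overlap, and with ten per community the observed ratio will be approximate.

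We should therefore expect Prevotella to be a major genus in both communities, with an average share roughly twice as high in the first, and values in the broad neighbourhood of 40% and 20%.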